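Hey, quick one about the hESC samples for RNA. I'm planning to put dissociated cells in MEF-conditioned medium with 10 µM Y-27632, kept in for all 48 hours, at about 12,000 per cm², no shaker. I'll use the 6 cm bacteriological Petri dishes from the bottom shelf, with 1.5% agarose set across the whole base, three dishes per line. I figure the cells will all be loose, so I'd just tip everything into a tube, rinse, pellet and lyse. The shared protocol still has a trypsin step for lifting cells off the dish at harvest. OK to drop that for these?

What is the trypsin step for? It releases cells that have attached to the dish. So I need to know whether any meaningful share of yours could attach within 48 hours.

Is there a reason they might? Yes. Y-27632 helps dissociated hESCs survive and stick. MEF-conditioned medium contains matrix proteins that can adsorb to plastic. With no shaker, the cells will settle on the bottom. On bare bacteriological plastic, I would not assume that they all stayed loose.

But will they touch that plastic? They will not, because you are setting 1.5% agarose across the whole base. Agarose is a hydrated gel that binds very little protein and gives integrins essentially nothing to grip. The inhibitor does not supply a surface for attachment. I expect the cells to stick to one another and form small, loose aggregates.

Do those aggregates need trypsin before lysis? I do not think so. Clumps only two days old should break up readily with pipetting in ordinary guanidinium lysis buffer. They will also pellet easily, and your rinse should collect the ones resting on the gel. An enzyme step would just add handling time during which transcripts could change.

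Will there be enough material? A 6 cm dish has about 21 square centimeters of surface. That gives roughly 250,000 cells per dish and 750,000 per line. Even with a fair amount of death after dissociation, that should be enough for routine RNA work.

Could agarose get into the sample? A set layer at that concentration should hold together through pouring and gentle rinsing, and you are lysing in a separate tube. That risk looks small.

Yes, I am confident you can drop the trypsin for these dishes. Tip, rinse, pellet and lyse as you planned.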